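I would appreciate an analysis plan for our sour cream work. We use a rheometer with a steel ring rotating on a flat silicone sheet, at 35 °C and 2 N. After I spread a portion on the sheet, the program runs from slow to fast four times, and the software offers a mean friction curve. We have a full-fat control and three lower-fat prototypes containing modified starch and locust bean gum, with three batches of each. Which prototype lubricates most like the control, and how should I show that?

Export the four runs individually and leave the software's mean aside. Your ring works the same warm portion again and again, so run 1 measures nearly intact sour cream and run 4 measures a well-sheared material. Friction may fall further in starch- and gum-thickened products than in the control. A prototype could thus look like a match once run 1 is removed as running-in, despite lubricating much worse at first. A four-run mean would also shrink that difference.

1. Fix the history of every portion. Keep your load, temperature and speed range constant, spread each portion the same way, and allow an equal rest, such as five minutes, before each run. Test several fresh portions per batch.

2. Average across portions while holding the run number fixed. This matters most. For run k at a given speed, add the friction coefficients from the N portions and divide by N, then find their standard deviation. Judge recipe differences against the scatter between batches.

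3. Make four graphs of friction against log speed, one for each run, with all four products on each.

4. Compare prototypes with the control within each graph. Include the lowest speeds, where boundary friction may distinguish them best. Find any peak and minimum on your own curves, because their positions depend on the contact.

5. Calculate each portion's fractional drop, (μ₁ − μ₄)/μ₁, at the peak, or at one fixed low speed if there is no peak. Compare these drops between products.

6. Use one sheet per batch and clean it between portions. If every fresh portion restores the high starting friction, permanent sheet wear cannot account for the fall. A fall seen only on new sheets points to conditioning, which would justify omitting that run.

I cannot say how large the effect will be in sour cream on your fixture, but step 5 will show it. Merge runs only if they agree within replicate scatter for all four products. Otherwise, report the closest prototype separately for the fresh and worked states.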